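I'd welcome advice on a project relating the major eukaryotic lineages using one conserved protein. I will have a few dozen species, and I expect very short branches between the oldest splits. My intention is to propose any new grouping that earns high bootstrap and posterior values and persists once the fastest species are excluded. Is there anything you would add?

Add a requirement for evidence from outside that protein. Slowly evolving sequences can form an unexpected clade that passes all your tests. This happens with the polymerase subunit RPB1, for reasons still unsettled, so watch for it in yours.

For each new grouping, examine other genes in which its members aren't unusually slow, and look for shared derived indels or intron positions elsewhere in their genomes. If that evidence agrees, propose the clade, however slow its members. Otherwise, report it as unresolved by your gene, regardless of support.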